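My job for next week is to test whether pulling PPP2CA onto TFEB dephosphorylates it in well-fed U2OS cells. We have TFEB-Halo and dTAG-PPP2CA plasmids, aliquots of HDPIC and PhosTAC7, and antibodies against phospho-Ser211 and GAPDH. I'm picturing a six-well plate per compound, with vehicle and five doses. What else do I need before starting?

I need different constructs. With this exact pair in U2OS cells, both chloroalkane compounds make TFEB-Halo itself dwindle with dose, and neither gives the faster-running band of dephosphorylated TFEB. HDPIC causes the loss even when the phosphatase is inactive. My Ser211/GAPDH curve could therefore slope beautifully while the phosphorylated fraction stayed put.

PPP2CA can stay, but I'll clone TFEB-dTAG and bromoTAG-PPP2CA and bridge them with BDPIC, which does dephosphorylate overexpressed TFEB. Just changing bottles won't do, because BDPIC has no HaloTag ligand.

The layout becomes four conditions: active PPP2CA or its inactive H118Q mutant, each with vehicle or 100 nM BDPIC for two hours. I'll probe total TFEB alongside Ser211, look for the downward shift, and divide the phospho-signal by the total in each lane. The recruited enzyme gets credit only if the shift or reduced ratio is confined to active enzyme plus compound. I'd ask the same of any other substrate.

Today I'll order BDPIC and the total antibody and start the cloning.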